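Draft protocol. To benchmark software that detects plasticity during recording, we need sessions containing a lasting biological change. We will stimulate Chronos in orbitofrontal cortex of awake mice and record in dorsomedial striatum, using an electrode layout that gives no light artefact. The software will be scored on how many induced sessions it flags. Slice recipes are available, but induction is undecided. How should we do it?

Comments. Light artefacts are the obvious worry, but your layout excludes them. However, the scoring equates delivering a treatment with producing its effect, and a method imported from another preparation may produce none. An ineffective slice recipe would leave you penalising the software for correctly reporting no change.

Success in awake animals varies between labs. On limited evidence, theta-burst and 5 Hz leave this pathway close to control levels, while prolonged 60 Hz strongly depresses it. Verify that before building the benchmark:

1. Record 30 minutes of baseline with test pulses at 0.2 Hz.
2. Give separate groups five minutes of 60 Hz, your preferred slice recipe, or test pulses only.
3. Record another 30 minutes, and subtract the controls' percentage change from each induced group's.
4. Generate the benchmark sessions with a protocol whose effect across mice clearly exceeds drift.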